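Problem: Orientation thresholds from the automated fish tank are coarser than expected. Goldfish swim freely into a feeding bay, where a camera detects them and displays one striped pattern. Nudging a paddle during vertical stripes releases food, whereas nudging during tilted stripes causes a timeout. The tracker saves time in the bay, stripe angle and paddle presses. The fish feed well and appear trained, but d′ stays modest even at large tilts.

The usual analysis treats every bay entry as a trial, which wrongly assumes that every fish came to feed. One merely cruising through is logged as rejecting the pattern. These passes inflate false alarms (withholding on vertical stripes), compress d′ and raise the apparent threshold.

To check, plot dwell times for vertical stripes, with and without presses. Look for a narrow peak of quick passes containing almost no presses. If it is absent, or fish must deliberately start each trial, seek another cause.

If it is present, select a cutoff enclosing it before recalculating. Filter out all entries under that cutoff, for both patterns and both outcomes. For each fish and tilt, estimate withholding as (entries without presses + 0.5)/(entries + 1), using the same days for both patterns. Calculate d′ = z(tilted rate) − z(vertical rate), where z gives the standard normal quantile, and read off the tilt at d′ = 1.

Always report the original threshold beside the new one, because fish may also turn away on recognising the tilt. Filtering should chiefly cut false alarms, so be suspicious if hits plunge or adjacent cutoffs give very different answers.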